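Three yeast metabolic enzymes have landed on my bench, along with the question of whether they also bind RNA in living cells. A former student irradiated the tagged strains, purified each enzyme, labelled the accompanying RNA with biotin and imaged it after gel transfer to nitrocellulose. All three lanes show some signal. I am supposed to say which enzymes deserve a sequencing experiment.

I should pair every irradiated culture with an equal amount of the same strain left unirradiated, and judge each enzyme by that comparison. Signal alone cannot establish crosslinking, because nitrocellulose can keep RNA that has no covalent link to protein.

Each pair goes on one gel and onto our library membrane. Using a single exposure below saturation, I will quantify the area to be cut, remove local background, and take irradiated over unirradiated. Its inverse estimates the portion present without UV. Something near a tenth would be unsurprising, but that expectation has a narrow basis and may not suit yeast enzymes.

A difference under roughly fivefold calls for follow-up. With two weak lanes, I will troubleshoot irradiation and recovery. With a strong control lane, I will divide the samples between brands and see whether it diminishes. Even a brand with little contaminating RNA can be the stickier one.

I will not drop a candidate for visible background alone, since peaks normalized to size-matched input are generally little affected by it.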